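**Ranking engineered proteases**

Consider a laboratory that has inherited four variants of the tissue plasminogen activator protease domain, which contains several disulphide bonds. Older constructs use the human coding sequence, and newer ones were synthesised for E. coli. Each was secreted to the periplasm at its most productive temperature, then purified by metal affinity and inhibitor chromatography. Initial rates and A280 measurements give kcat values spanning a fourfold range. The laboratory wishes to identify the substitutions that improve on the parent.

A kinetic difference can be assigned to a substitution only when the proteins share a gene background and an expression temperature. In enzymes that fold poorly, these two factors can shift the apparent kcat of the very same protein severalfold, enough to cover the whole range seen here. Inhibitor chromatography is no safeguard, because capture does not demonstrate full catalytic activity, and A280 includes whatever was captured. Proceed as follows.

1. **Unify the genes.** Rebuild mismatched constructs so that each differs from the parent only at the mutated codons.
2. **Select one temperature.** Purify the parent from cultures at 30 °C and 37 °C and choose the higher specific activity, since better yield may accompany worse enzyme. A non-optimised gene at 30 °C is a sensible first trial.
3. **Apply it to every variant.** Fix the host, induction and purification as well. Make up for low yields with larger cultures.
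4. **Replicate the preparations.** Their spread is the yardstick for differences. A close curve fit reveals nothing about protein quality.
5. **Count active sites where feasible.** Use kcat = Vmax/[active sites] and report [active sites]/[total enzyme].
6. **Fit a suitable model.** If rates decline at high substrate, use v = Vmax/(1 + Km/[S] + [S]/Ki). Favour kcat/Km when Km nears Ki or the top concentration assayed, although it too can vary with expression.
7. **Confirm key findings.** Produce parent and variant together under a second condition and check that their ratio holds.

The inherited values should be reported as apparent constants, with a statement that mutation and expression are confounded. No correction factor can rescue them, and no combination of gene and temperature is best for every variant.

This guidance rests on slender evidence from a single enzyme. Misfolding is inferred, and fitting uncertainty may contribute. Step 2, with replicates, shows how sensitive your own protein is to temperature. Easily folded enzymes that titrate as fully active are of less concern.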